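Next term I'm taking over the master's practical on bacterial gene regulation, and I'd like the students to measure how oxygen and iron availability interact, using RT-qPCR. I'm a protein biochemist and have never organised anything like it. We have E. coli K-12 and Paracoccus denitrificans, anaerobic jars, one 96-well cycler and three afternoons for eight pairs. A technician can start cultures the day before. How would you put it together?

I'd use E. coli alone, grown with and without oxygen at high and low iron. Its Fur and FNR responses are well characterised, and it grows anaerobically by fermentation. Each pair handles all four conditions.

Have the technician grow cultures in buffered LB with glucose, adding either 50 µM ferrous sulfate or about 200 µM dipyridyl. Harvest at OD 0.3 to 0.5 into RNAprotect and freeze the pellets. Pre-reduce the anaerobic medium overnight, and establish timing beforehand, since opening jars admits oxygen.

On afternoon one, students extract, DNase-treat and quantify RNA. On the second, they make cDNA with random primers and set up qPCR. On the third, they calculate ΔΔCq and test the oxygen by iron interaction on pooled data, ideally from at least three independent culture sets.

Measure fepA for iron limitation and sodA for joint iron and oxygen control, with rpoD as reference. Four conditions and three genes in duplicate take 24 wells, or 31 with four no-RT and three no-template controls. That means three runs, so refrigerate waiting plates and use a hot-start mix.

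Rehearse everything a month ahead, checking primer efficiencies and reference stability. Keep that RNA, cDNA and data, so a failed step never ends anyone's practical.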